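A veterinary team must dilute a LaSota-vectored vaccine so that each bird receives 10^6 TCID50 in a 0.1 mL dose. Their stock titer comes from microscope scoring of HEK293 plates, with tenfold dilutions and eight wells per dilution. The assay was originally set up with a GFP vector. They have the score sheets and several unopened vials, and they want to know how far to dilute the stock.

Most people would divide the recorded titer by the required 10^7 TCID50/mL.

**1. Why could that give the wrong dose?**

The vaccine may cause only isolated rounding on HEK293, even where GFP virus reads clearly. Overlooked wells lower the titer, so the team dilutes too little. Eight missed wells would mean ten times the intended dose.

**2. How should they obtain the dilution?**

They should retitrate on adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, scoring aggregates or monolayer disruption against matching mocks on days 4 and 7. For tenfold steps and 0.1 mL inocula, log10(TCID50/mL) = x + S + 0.5. Here x is the log10 reciprocal of the last fully positive dilution, and S adds the positive fractions from there, inclusive. That titer divided by 10^7 is the dilution factor.

**3. Could they use DF-1 or a correction factor instead?**

DF-1 may show no visible effect, and any gap depends on construct and medium. Since supporting data are sparse, they should measure their own vaccine across cells and media in triplicate.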